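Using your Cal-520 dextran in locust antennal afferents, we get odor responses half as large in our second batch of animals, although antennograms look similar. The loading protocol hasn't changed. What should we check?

I'd check loading and background fluorescence first. Similar antennograms suggest the antennae are responding normally, and an unchanged protocol can still label a new batch differently. Compare raw resting fluorescence, background and absolute ΔF in your existing recordings, at matched settings.

If labeling is dimmer, suspect poorer uptake or transport, since autofluorescence then dilutes ΔF/F. Match loading time, temperature and distance from the lobe. If background is higher, look for spilled dye or a thicker sheath, and match age since the final molt, sex and rearing density. Bright afferents with small responses suggest overloading or damage, so try less dye and gentler loading.

Next, consider the dye stock. Check that the lot and dextran size match, and whether the solution was stored longer or repeatedly thawed. Compare old and fresh dye at equal concentration in calcium-free EGTA buffer and saturating calcium. A smaller fold change means replacing the stock. Keep single-use aliquots dark at −20 °C.

Then rule out the rig with a fluorescent slide, if you have an earlier reading, and make fresh saline, because low calcium can shrink terminal signals while sparing the antennogram.

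If the cause is still unclear, load three or four animals with each stock side by side. If both groups stay low, compare treatments within batches and normalize to a reference odor. The difference could then be biological, since synapse number and presynaptic inhibition can change terminal calcium without changing firing. Check whether the batches were reared at different temperatures, though that cause is uncertain in locusts.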